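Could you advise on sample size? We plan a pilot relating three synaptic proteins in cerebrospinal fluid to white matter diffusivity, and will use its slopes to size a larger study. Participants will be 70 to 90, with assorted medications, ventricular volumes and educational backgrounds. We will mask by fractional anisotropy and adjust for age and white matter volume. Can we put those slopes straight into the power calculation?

Your participants vary in a physical trait that can affect the readings themselves, and an effect size absorbs such contributions along with the one you want. A scanning pipette, for example, rides closer to a strongly charged support than to a weakly charged film, so the film's apparent thickness includes a charge effect.

For you, the extra contribution may come from larger ventricles, which could dilute proteins while fluid in the voxels lifts diffusivity. Your slopes would be too negative, and your study too small to detect a link beyond ventricular size.

Masking and adjusting for white matter volume won't exclude that. Regress ventricular volume on intracranial volume, then refit each protein separately with the standardized residual added. Report both versions, but calculate power from the adjusted slopes and their uncertainty. Adjustment may remove some real degeneration too, so state that you are sizing the study for an association independent of ventricular size.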